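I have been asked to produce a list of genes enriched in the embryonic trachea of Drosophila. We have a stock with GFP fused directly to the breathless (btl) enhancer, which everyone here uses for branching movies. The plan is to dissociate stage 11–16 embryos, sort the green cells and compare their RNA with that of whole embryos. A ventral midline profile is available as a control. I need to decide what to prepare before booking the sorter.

What will actually land in my tube? In movies I pick out trachea by shape, but the sorter takes anything bright enough. Besides trachea and midline, a direct btl reporter labels amnioserosa, lateral ectoderm and endoderm. Our midline control leaves those three unaccounted for, and I should expect only about twofold trachealess enrichment.

So the label comes first. I will look for another enhancer, or two labels overlapping only in trachea. Whichever I choose, I will image whole embryos at high gain at every collected stage and list everything that glows.

Then I will pilot several gates and measure sorted-to-embryo qPCR ratios for trachealess, a marker of each other labelled tissue, and mesodermal twist. Lingering twist would suggest carryover, so I would tighten the gate. Off-target markers rising as much as trachealess would send me back for another label. I cannot convert trachealess directly into purity, since it is also expressed elsewhere.

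If enrichment stays modest, I will call the cells reporter-positive and stain candidates before calling any gene tracheal.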